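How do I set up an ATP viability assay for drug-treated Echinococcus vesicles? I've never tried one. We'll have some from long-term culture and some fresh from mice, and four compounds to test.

I'd use CellTiter-Glo 3D on individual, size-matched vesicles, breaking each open because the laminated layer hinders lysis. Assuming E. multilocularis, start as follows, under your approved containment:

- Select intact vesicles of 2 to 4 mm and wash them three times in PBS. Remove host tissue from the mouse material, and keep both groups without feeder cells for one or two days, since host ATP counts too.
- Place one per well in 48-well plates with 500 µL medium, using six to eight replicates.
- Test each compound at 1, 10 and 40 µM for five days at 37°C. Include matched DMSO (0.5% or less), a 0.1% Triton X-100 kill control and medium blanks.
- Photograph the vesicles, transfer each with 100 µL PBS into a tube, add 100 µL reagent and disrupt thoroughly.
- Shake for five minutes, leave for 25 at room temperature, and read in white plates.

Pilot untreated and killed vesicles first, with an ATP standard curve, and dilute lysates that exceed its range. Normalise each source to its own vehicle controls, then run full curves on active compounds in three independent batches. Spike compounds into an ATP standard to exclude luciferase inhibition.

Save the supernatants for a phosphoglucose isomerase release assay, which measures damage. If stem cell survival matters most, add EdU labelling or regrowth after washout.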